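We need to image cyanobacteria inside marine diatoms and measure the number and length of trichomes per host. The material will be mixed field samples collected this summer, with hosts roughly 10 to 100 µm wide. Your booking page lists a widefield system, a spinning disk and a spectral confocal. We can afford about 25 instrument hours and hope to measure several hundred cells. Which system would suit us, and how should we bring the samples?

Book the spinning disk, which separates overlapping trichomes and is fast enough for several hundred hosts. Widefield suffices for thin hosts with one or two trichomes, while the slower spectral confocal only helps if pigments prove hard to separate.

- Fix in 1 to 2% buffered formaldehyde, avoiding Lugol's and ethanol, which spoil the fluorescence.
- Gravity filter 1 to 2 litres onto 5 to 8 µm polycarbonate, mount in antifade under supported No. 1.5 coverslips, and store dark at −20 °C.
- Excite phycoerythrin at 561 nm (collect about 580 to 620 nm) and chlorophyll at 640 nm, adding brightfield for outlines.
- Take 20x or 40x stacks at roughly 1 µm steps and measure lengths in 3D offline.

In North Pacific Hemiaulus hauckii blooms, symbionts can fluoresce only red and be invisible on filters. If collecting there, gently crush live cells on glass aboard and photograph trichomes with terminal heterocysts under epifluorescence, whether red or orange.

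Allow two hours for a pilot, and locate hosts beforehand, because searching eats the most time.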